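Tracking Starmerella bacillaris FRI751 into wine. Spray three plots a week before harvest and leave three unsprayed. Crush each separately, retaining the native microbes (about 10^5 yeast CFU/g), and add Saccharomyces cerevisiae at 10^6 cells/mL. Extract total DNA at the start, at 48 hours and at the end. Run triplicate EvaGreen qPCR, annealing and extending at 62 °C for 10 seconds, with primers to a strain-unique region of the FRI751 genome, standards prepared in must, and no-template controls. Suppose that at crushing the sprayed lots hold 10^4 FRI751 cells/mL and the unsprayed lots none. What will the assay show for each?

EvaGreen reports any double-stranded product, so specificity rests on the primers. The first question is whether other yeasts could supply the signal. Native S. bacillaris is common on grapes, and the added Saccharomyces outnumbers the target a hundredfold. To mimic 10⁴ target cells per mL, however, a relative would have to carry both primer sites, or mismatched DNA would have to prime remarkably well. A strain-unique region, annealing at 62 °C and a short extension all work against this. An unsequenced local strain sharing the region is possible, but nothing here suggests one, and the unsprayed lots would reveal it. Primer dimers would usually appear late, melt differently and also show in the no-template controls.

The next question is whether a real signal could be hidden. As a rough example, extracting 1 mL into 100 µL and testing 2 to 5 µL gives 200 to 500 genomes per reaction before losses, comfortably above the detection limit. Must can inhibit PCR and reduce recovery, but standards prepared in must account for that. Ten seconds is enough to copy a typical short qPCR amplicon.

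Finally, total DNA includes that of dead cells. This should matter little at crushing, but more at the end, when ethanol may have killed much of the population while its DNA persists.

At crushing, the sprayed lots should therefore read close to 10⁴ FRI751 cells per mL, with a single product melting like the standard. The unsprayed lots should show no specific amplification and be reported as below the detection limit, remaining so throughout. The later sprayed samples will follow the strain's DNA, probably holding level or rising by 48 hours, and the final value should be read as cell equivalents, which may exceed the living count.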